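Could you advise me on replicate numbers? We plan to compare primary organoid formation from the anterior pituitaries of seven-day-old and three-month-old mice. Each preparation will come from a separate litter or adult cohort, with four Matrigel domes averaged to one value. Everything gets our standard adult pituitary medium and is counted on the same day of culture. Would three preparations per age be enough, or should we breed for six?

People usually worry about treating domes as independent animals, but your averaging already prevents that.

Before breeding more, notice that both groups must perform under conditions worked out for only one. That tends to understate the other's ability, and replication cannot remove a systematic error. When proteins are coated in silica for storage, for instance, the buffer that suits basic proteins can make acidic ones seem unusable, probably through poor charge attraction, although another buffer can capture them well.

Your pups are in the position of those acidic proteins. Their counts will be pushed down towards the adults', so six preparations would just measure a misleadingly small gap more precisely.

The full adult cocktail inhibits neonatal organoid formation. Put your effort into splitting every preparation between it and a reduced version, retaining RSPO1, EGF, SB202190 and cholera toxin at your current doses in the same base. Adult yield doesn't detectably change, while pups can outproduce adults by tens of times, though that size rests on limited evidence. Three or four preparations per age is then a reasonable start. Compare ages primarily in reduced medium, and test the age-by-medium interaction with an analysis that recognises the paired halves of each preparation.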